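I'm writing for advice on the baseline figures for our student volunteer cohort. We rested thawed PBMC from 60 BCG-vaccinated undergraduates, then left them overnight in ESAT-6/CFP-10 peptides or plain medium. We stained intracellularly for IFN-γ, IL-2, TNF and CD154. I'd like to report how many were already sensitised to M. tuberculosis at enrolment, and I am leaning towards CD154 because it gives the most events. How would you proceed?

I would base the figure on the cytokines. Many of those extra CD154 events may be non-specific, and taking away the medium value leaves their noise behind. IGRA-negative people commonly score positive that way, and the signal need not grow when they convert, as cytokine responses do.

Start by viewing each marker in the medium wells. Next, count CD4 cells that make one or more of your three cytokines, counting each cell once. For every volunteer, build a two-by-two table of positive and negative cells in peptide and medium. Run a one-sided Fisher's exact test and apply Benjamini–Hochberg correction across volunteers, or use the MIMOSA package if you have it.

Call a response only when the false discovery rate is 0.01 or lower and the peptide frequency is at least triple the medium frequency. Thus 0.05% rising to 0.09% fails, however significant. Some faint true responses will be lost.

Present CD154-only cells separately as unexplained. Findings on them are sparse and inconsistent across labs, so run IGRA-negative and IGRA-positive students through your protocol and see which measure distinguishes them.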